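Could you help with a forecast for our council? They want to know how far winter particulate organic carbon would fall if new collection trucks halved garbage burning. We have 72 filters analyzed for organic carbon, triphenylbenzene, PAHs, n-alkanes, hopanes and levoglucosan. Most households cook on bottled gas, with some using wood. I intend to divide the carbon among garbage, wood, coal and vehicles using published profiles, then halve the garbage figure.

Add gas to your base mass balance first, or you could promise about one and a half times the benefit. Although gas lacks a unique tracer and may contribute only 1–2% of the carbon, its PAHs can be reassigned to garbage, pulling in otherwise unapportioned carbon. Fitting triphenylbenzene won't stop that, and R² and χ² may hardly react.

Forecast the reduction as 0.5 × garbage carbon with gas included. The inflation factor is uncertain, so rerun without gas, separately swap garbage profiles, and give the council that sensitivity range.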